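It is easy to assume that extra blood progenitors, grown with a signalling protein on lipid-protein nanodisks, are all the protein's doing. But empty disks also raise cell numbers, for unknown reasons, so a buffer control flatters the cargo.

Likewise, calcium can switch on a transporter in negatively charged vesicles in low-salt buffer even after its calcium sensor is removed. Magnesium works too, probably because either ion steadies the membrane.

In each case, an addition does a second job that the control never receives.

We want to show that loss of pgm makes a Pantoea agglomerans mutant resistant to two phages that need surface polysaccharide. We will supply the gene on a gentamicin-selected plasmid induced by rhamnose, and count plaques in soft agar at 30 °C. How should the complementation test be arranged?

This switch could also do a second job, which would be mistaken for the first.

- The disks and the calcium correspond to rhamnose.
- Cargo signalling and calcium sensing correspond to pgm expression.
- Empty disks and the sensorless transporter correspond to an empty-vector mutant given rhamnose.

Any effect of the sugar that favours infection would inflate the apparent rescue.

A sugar inducer can reverse such a mutant's resistance unaided. Arabinose does so for some phages in Erwinia amylovora, with no evident bypass and no recovery of bulk exopolysaccharide. Rhamnose in Pantoea is only a suspect, so test it. Titer both phages on wild type, empty-vector mutant and complemented mutant, with and without the same rhamnose dose. If the sugar is harmless to the test, the empty-vector mutant should stay resistant. If it rescues partly, credit pgm with only the additional gain, and if fully, use the native promoter.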